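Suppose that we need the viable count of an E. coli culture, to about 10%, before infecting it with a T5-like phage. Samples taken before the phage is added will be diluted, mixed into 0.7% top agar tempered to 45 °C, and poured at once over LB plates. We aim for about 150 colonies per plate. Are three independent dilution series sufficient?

Heat injury can be dismissed, since the agar is tempered and poured promptly. Counting within a fairly stiff gel raises another question, because replicates cannot correct a shared loss. Plaque counts can fall severalfold in such overlays, probably because particles must move between cells to make a visible spot. Agarose also shrinks and loses plaques, so phage are best counted in 0.3% agar, checked for a plateau.

These plates, however, contain no phage. A bacterium forms a colony by dividing where it lies, and does not need to travel.

The usual counting statistics apply. Three plates give about 450 colonies, for a relative standard error near 5%, or roughly 10% at 95% confidence, before pipetting error. Keep the 0.7% agar, run the three series, and report their mean and spread.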